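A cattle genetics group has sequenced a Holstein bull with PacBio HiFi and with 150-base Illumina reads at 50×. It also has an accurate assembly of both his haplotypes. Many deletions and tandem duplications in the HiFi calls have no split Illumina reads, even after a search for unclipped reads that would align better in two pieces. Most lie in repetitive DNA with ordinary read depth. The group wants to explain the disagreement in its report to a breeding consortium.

**Question 1. Can the group attribute the disagreement to identical repeat copies?**

It cannot do so yet. A supporting read requires both a junction that differs from the reference and successful sequencing across it. In human Illumina data, roughly three quarters of unsupported duplications have distinguishable junctions, typically crossed by very few correct reads. Repeat identity matters more for deletions, but leaves many unexplained. Ordinary depth settles nothing, because it includes noisy reads and reads from other copies.

**Question 2. What should the group measure?**

First it needs accurate alternative alleles, since consensus errors imitate both novel junctions and poor sequencing. For variants at least 4 kb apart, separate the HiFi reads by allele and assemble a consensus with 2 kb flanks. Require one structural variant of the expected size, at least three closely matching spanning reads, and no residual variants on that haplotype.

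Next, align every breakpoint-crossing 150-base window to the local reference and to that reference with only the variant introduced. Expected support (ES) is the fraction scoring better against the edited reference.

Then map the real Illumina reads to the alleles and count those crossing a breakpoint without mismatches or indels. Heterozygous junctions should receive about 25 reads before errors, and the bull's supported variants provide the realistic baseline.

**Question 3. How do those measurements identify the cause?**

Cross-tabulate them and report class fractions separately for deletions and duplications. ES below 0.3 indicates an uninformative junction, which may also be poorly sequenced. ES of at least 0.5 with fewer than about five perfect reads suggests poor sequencing. If both measures are high, inspect alignment and caller thresholds, because ES counts even tiny gains.

Cattle proportions may differ from human ones, so check by simulating 150-base reads at 50× from the assembly. If sequencing is responsible, high-ES variants should gain support. The counts cannot separate dropout, base errors and mismapping.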